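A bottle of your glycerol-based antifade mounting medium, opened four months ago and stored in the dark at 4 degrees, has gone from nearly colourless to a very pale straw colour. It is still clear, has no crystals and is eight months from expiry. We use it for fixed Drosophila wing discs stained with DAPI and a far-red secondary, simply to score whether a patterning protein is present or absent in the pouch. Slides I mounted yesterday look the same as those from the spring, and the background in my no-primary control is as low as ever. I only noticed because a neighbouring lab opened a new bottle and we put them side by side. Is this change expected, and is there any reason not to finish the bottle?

A very pale straw tint is common in opened glycerol-based antifade media, and nothing you describe is a reason not to finish the bottle. It usually comes from slight oxidation of the antifade agent after exposure to air.

Your slides are the best evidence that it still works. The signal matches your spring samples, the no-primary background is low, and the medium is clear and in date. Scoring presence or absence would also tolerate a small loss of antifade protection, so there is no need for extra testing.

Keep storing it cold and dark as the label directs, and recap it promptly. If you open it often, a small working aliquot in a foil-wrapped tube will spare the stock repeated warming and air. Replace it if it turns distinctly brown or cloudy, or if you notice rising background or faster bleaching.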